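If you studied yeast colonies, you would probably think of the surface protein Flo11 as glue. Remove it, the colony goes smooth, and any change in gene expression must follow from the shape. But a different, equally smooth mutant changes very few genes. Losing the glue possibly interrupts feedback signalling as well.

If you studied fly neurons, you might replace part of the receptor Robo3 to stop it being cleaved. For unknown reasons it still gets cleaved, and meanwhile it loses its grip on a partner that boosts its presence at the cell surface. In each field, the mutant's label records what its maker wanted, while its behaviour reflects everything that was disturbed.

Keep that in mind as we move to plants.

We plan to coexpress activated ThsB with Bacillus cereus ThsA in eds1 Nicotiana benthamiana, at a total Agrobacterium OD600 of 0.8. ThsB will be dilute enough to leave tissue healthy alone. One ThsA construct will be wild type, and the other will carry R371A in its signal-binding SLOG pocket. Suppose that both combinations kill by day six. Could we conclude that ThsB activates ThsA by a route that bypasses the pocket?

That argument needs R371A to be normal in every respect except sensing, just as the yeast had to be merely smooth and the receptor merely uncleavable. Those cases warn us of an additional loss, without identifying it. For ThsA, what is lost is probably self-inhibition, although heightened sensitivity to plant metabolites has not been excluded. Either way, R371A kills these leaves with no ThsB present. We would be proposing a new activation route for an enzyme that needed no activator from us.

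Until you have tested a pocket mutant in your host, allow that it may have gained activity. Infiltrate it without ThsB, beside unstimulated wild type, and compare NAD+ at about 40 hours with protein levels matched. Add the catalytic mutation N112A to R371A, which should abolish both depletion and death. And to learn whether the signal matters, give wild-type ThsA a catalytically dead ThsB.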